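A hasty reader of stool DNA would credit many short bowel patients with bacterial bile acid conversion, since most of the pathway's genes appear. Yet its products are often almost absent. Other bacteria probably contribute similar genes, and the more selective baiE gives a better call.

Equal haste would count every pink chickpea nodule as infected with symbionts. After cytokinin treatment, uninfected structures can also develop a pink pigment, still unidentified, so stained sections must decide. The chemistry differs, but both signs have additional sources in an unusual setting.

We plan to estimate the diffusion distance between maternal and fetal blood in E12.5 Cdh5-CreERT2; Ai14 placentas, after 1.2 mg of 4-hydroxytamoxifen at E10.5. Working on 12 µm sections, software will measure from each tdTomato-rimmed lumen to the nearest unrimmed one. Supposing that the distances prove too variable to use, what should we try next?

Before adjusting thresholds, notice that one sign is sorting every space into two classes.

- The reporter corresponds to the shared genes and the pink color.
- Trophoblast, which probably expresses Cdh5, corresponds to the other bacteria and uninfected structures.
- Cell-type stains correspond to baiE and the stained nodule sections.

Maternal spaces with red borders will be called fetal, so the software may skip the true neighbor and measure to a distant gap. More images won't repair that.

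Starting from maternal blood, this pulse gives labeled sinusoidal giant cells, labeled MCT1-positive syncytiotrophoblast I, unlabeled MCT4-positive layer II, and labeled fetal endothelium. About 70% of hematopoietic progenitors are labeled too. Restain for tdTomato with both MCT1 and MCT4, and resolve the layers by confocal microscopy. Call spaces on the MCT1 side maternal, and confirm fetal lumens with Endomucin or CD34 on adjacent sections. Then measure between neighboring lumens, requiring each line to cross both syncytial layers.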